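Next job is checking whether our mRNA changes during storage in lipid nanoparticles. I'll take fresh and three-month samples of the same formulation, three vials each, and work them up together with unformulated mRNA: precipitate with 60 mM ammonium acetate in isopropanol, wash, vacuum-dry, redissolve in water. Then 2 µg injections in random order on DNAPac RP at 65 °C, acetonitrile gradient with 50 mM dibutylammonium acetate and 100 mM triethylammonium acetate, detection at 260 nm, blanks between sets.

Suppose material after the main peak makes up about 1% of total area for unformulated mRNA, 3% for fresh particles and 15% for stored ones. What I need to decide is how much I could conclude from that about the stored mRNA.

The main alternative to a real change is that precipitation and drying create aggregates that elute late. Your unformulated RNA puts that background at about 1%, and the fresh particles, which also control for lipid being present during workup, put it at no more than about 3%. An artefact would have to be five times greater in stored samples processed alongside them. That is unlikely, especially as 65 °C and acetonitrile disrupt most noncovalent association.

Recovery might also differ, since lipid-modified RNA could be lost into the isopropanol. A few lipids barely alter the solubility of a long RNA, though, and such loss would understate the increase. Explaining it by selective loss of normal RNA would require losing over 80% of it, which your yields would reveal.

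You could conclude that storage converted roughly another 12% of the recovered RNA into a more strongly retained form, assuming the fresh material represents the stored batch's starting state. Covalent lipid adducts are the likeliest explanation. The percentage approximates the share of RNA affected, since one adduct may shift a whole molecule. Establishing the chemistry would take nucleoside LC-MS of the collected peak, and any loss of potency needs an expression assay.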